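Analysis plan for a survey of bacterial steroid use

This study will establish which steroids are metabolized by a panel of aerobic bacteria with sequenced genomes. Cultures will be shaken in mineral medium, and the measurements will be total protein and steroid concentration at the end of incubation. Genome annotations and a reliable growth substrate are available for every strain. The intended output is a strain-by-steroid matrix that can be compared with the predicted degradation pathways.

**Primary rule.** No pair will be scored negative until it has been tested without carrier, with methyl-β-cyclodextrin and with tyloxapol. A uniform formulation could create false disagreements with the genomes, since the carriers are not interchangeable and the requirement varies by pair. We will grant no exemption because a steroid is relatively soluble or because the strain grows unaided on another one. Pairs lacking a predicted gene cluster will also be tested.

**Concentrations.** Steroids will be supplied at 0.5–1 mM. Starting carrier levels will be 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol, adjusted to what each strain tolerates on its known substrate.

**Controls and calculations.** Every formulation will have its own inoculated steroid-free control and uninoculated steroid control. Whole cultures will be extracted and examined for both parent compound and metabolites. We will compute two quantities:

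Net growth = protein with steroid − protein without steroid.

Fraction removed = 1 − (steroid in culture ÷ steroid in uninoculated control).

**Follow-up.** Pairs that remain negative will receive an additional organic growth substrate, once more in all three formulations, because a strain may need both extra food and a carrier. Induction and missing enzymes will be investigated only afterward.

**Classification.** A reproducible positive in any one formulation will count. Sole-carbon use will require net growth together with removal in unsupplemented medium. Complete removal without demonstrated growth on the steroid will form a second category, and transformation to accumulating metabolites a third. Negatives will be reported as not detected under the conditions tried, and every matrix entry will state its conditions.

**Limits.** Carrier dependence is documented for only a few actinobacteria on cholesterol or testosterone, so we will assume no particular frequency in this panel. Comparing formulations will identify affected pairs but will not establish a mechanism. Strains without the necessary enzymes will stay negative however the steroid is supplied.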